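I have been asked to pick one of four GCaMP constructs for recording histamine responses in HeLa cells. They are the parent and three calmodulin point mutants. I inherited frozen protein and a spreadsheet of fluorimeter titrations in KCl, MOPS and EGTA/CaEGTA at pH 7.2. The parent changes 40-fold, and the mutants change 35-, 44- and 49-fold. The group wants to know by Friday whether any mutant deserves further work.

Ordinarily I would sort by fold change and call these nearly equivalent, but that assumes their baselines will behave alike in cytosol. These buffers contain no magnesium, and cells have about 0.5–1 mM free. Mg²⁺ can bind calmodulin and make the calcium-free sensor several times brighter while the saturated signal stays put. A single substitution can greatly strengthen or weaken this, so a severalfold winner could be hiding in the spreadsheet. Adjusting these numbers for resting calcium would not uncover it. I will keep all four until I have remeasured them.

First, I will match protein concentrations and read each without calcium and at saturation, both with and without 1 mM free Mg²⁺. I need to calculate free ions allowing for EGTA and hold the pH at 7.2. Repeats at 0.5 and 2 mM will show whether the order is stable.

Second, I will rank on R = Fsaturated/Fcalcium-free with magnesium. I will also record M, the calcium-free signal with magnesium divided by that without. If only the baseline moves, the new R should equal the magnesium-free R divided by M.

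Third, I will refit Kd and the Hill coefficient n, and measure any kinetics we need, in magnesium, since competition can weaken apparent calcium affinity.

Fourth, taking resting calcium c as roughly 100 nM, I will calculate θ = cⁿ/(Kdⁿ + cⁿ) and maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1. Cells may deliver half of R − 1 or less, so I will rely mainly on ratios between constructs.

Fifth, I will compare saturated brightness, because a wide range can belong to a dim sensor.

Finally, I will image the candidates together in HeLa cells with ionomycin and histamine, watching for plateaus or non-exponential decays that suggest saturation. The magnesium evidence is narrow and comes from purified proteins, so Friday's recommendation stays provisional until then.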